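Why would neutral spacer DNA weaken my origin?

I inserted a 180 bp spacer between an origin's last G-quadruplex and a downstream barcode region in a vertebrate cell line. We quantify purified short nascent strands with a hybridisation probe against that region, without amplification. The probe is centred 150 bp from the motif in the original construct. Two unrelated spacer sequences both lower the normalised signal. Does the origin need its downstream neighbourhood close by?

Your origin may be unchanged, because the spacer also pushed the probe out to 330 bp. Nascent DNA peaks near the initiation site, and sampling that much further away could cost about half the signal, whatever the detector. Probe the original construct 180 bp further downstream, so that every construct is read about 330 bp from the last G-quadruplex's 3′ end. Calibrate each probe on genomic DNA. Evidence on the slope is sparse, so compare several matched distances. A deficit that persists across them supports real weakening, provided the peak has not shifted or broadened.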